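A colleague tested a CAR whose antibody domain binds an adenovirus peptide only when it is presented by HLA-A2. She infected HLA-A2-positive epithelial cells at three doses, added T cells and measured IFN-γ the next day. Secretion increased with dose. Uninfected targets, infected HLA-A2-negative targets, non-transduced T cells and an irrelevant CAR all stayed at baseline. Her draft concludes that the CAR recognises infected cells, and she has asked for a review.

Her reading is sound, and she can keep the conclusion.

A rising cytokine curve becomes ambiguous when the CAR's antigen is also displayed on virus particles, as envelope glycoproteins are. Heavier infection then supplies more free virions, which may stimulate the T cells without any contact with a target. That situation calls for wells containing only T cells and virions, along with separate evidence of cell recognition.

Here the receptor needs a peptide held in HLA-A2. Adenovirus has no envelope and carries no HLA molecules, so its particles do not display that complex, even if they contain the protein from which the peptide comes. A cell has to process and present it. There is therefore no reason to purify virions for an extra titration.

Her existing controls address the relevant alternatives by showing that the response requires infection, the right HLA molecule and this particular CAR. She should plot IFN-γ against dose with all the controls, show the variation between replicates and report HLA-A2-restricted recognition of infected cells.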